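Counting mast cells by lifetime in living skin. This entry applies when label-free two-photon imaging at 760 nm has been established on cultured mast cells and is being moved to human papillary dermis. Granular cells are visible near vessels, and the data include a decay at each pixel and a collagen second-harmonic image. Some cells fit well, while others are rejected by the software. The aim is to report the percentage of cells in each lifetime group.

Check whether the rejected cells are short of photons, because such losses fall mainly on one group. Long-lifetime cells are the brighter ones in unsensitized culture, but in living skin they are about 2.5 to 3 times fainter than short-lifetime cells. The reason is unknown. Discarding weak cells, or never detecting them, makes the long-lifetime percentage too small. Sensitized cultures and frozen sections show only a slight reversal, so calibrate in living skin.

1. Collect pilot fields around capillary loops at depths of about 80–120 µm. Look for granular cells roughly 10 µm in diameter, and deliberately inspect dark gaps in the collagen for faint, round ones.
2. Fit each decay with two exponentials, collecting for longer where necessary. From amplitudes a and lifetimes τ, obtain τm = (a1τ1 + a2τ2)/(a1 + a2).
3. Sort cells provisionally into those above 1,000 ps and those below 800 ps, and check these limits against your histogram. Confirm size, shape and granularity, because elastin sits near 1,600 ps and dendritic cells and some macrophages overlap with mast cells.
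4. Record binned photon counts for both groups at the same depths and power.
5. Set the exposure from the long-lifetime group, which is the step that matters most. At fixed, safe power, new time = pilot time × required photons / pilot photons. Allow nearly three times the exposure or binned area that the bright group needs.
6. Choose a detection threshold that keeps these faint cells, and apply it to every field.
7. Reimage several fields with more exposure and a lower threshold. An increase in the long-lifetime percentage shows that cells were being lost, so update the settings and repeat.

The ratio comes from forearm skin on a single instrument. Measure it afresh for other sites, darker skin or other wavelengths. Present the results as lifetime groups, since their link to degranulation has not been confirmed in tissue.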